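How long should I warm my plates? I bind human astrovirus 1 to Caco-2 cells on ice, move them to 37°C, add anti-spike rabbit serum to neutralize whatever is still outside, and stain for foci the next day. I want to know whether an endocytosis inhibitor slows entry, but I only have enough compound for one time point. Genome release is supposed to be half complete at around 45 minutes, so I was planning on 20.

Best answer: Plan on about two hours. Although uptake precedes uncoating, escape from antibody can take much longer than genome release. For this virus, expect half-escape at roughly two hours with polyclonal serum, or one hour with a monoclonal. At 20 minutes, your controls may have too few foci to reveal inhibition.

Those estimates rest on very few reagents, so calibrate yours, which costs no compound:

1. Fix the serum dilution, exposure time and temperature.
2. Warm vehicle-only wells for 0, 30, 60, 120, 180 and 240 minutes before adding serum. Go longer if counts are still rising.
3. Confirm that time zero gives almost no foci. Otherwise, suspect weak neutralization or premature warming.
4. Divide foci with serum by foci without it, and interpolate the time at which this reaches 0.5.

Test the inhibitor at that time, normalizing each treatment to its own wells without antiserum. Slower entry lowers the fraction.

Don't carry this timing over to other viruses. Human metapneumovirus can pass half-escape within ten minutes.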